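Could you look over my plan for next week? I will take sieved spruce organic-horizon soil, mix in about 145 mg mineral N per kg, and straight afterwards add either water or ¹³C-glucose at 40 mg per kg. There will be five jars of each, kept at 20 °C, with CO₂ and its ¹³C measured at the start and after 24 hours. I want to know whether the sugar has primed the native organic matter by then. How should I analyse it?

Ordinary CO₂ partitioning will do. It becomes an incomplete guide when this soil gets a large glucose pulse, around 1,280 mg per kg, which pushes native respiration down and gross nitrogen mineralisation up, even in fertilised material. You are adding only 40 mg per kg, directly after mineral nitrogen. With a dose that small, fresh nitrogen abolishes the 24-hour rise in mineralisation, leaving no opposing response for the gas to miss.

Give both groups identical nitrogen and liquid volumes. Correct the final CO₂ and its ¹³C for what was in the headspace at the start. Then, with A as atom% ¹³C of the sugar or the respired gas, calculate:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Subtract the mean CO₂ output of the water jars, and give the difference with a confidence interval. A value near zero would be unsurprising here. Run your ten jars as planned, without ¹⁵N extractions, and report that difference as the 24-hour priming effect.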